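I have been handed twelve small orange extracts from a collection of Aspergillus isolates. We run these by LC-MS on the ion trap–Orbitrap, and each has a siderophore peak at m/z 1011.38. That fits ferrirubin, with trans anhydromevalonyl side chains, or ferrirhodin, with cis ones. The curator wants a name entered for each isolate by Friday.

Adding MS/MS to the existing run won't settle this, because the two iron complexes fragment alike. I need to strip the iron before injection, using 8-hydroxyquinoline followed by chloroform washes and C18 cleanup. Then I'll target the protonated ligand at m/z 958.47.

Strong loss of internal hydroxyornithine (130.074 Da), with all three acyl groups still attached, will mean trans. A sparse ladder of 112.052 Da acyl losses will mean cis. I'll record fragments in the Orbitrap near 100,000 resolving power, since cis can weakly lose acyl plus water (130.063 Da). Anything intermediate will need standards.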